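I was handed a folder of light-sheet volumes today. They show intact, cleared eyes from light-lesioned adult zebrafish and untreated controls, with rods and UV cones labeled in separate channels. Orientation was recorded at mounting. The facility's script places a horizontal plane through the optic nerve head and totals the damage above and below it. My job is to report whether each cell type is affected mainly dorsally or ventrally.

Running the script unchanged could report dorsal rod damage when most of it is ventral. The zebrafish nerve exits below the retina's middle, so the central damage band can land above that plane while lying mainly in the ventral half. Imaging the whole eye does not rescue a misplaced boundary.

I will reslice dorsoventrally at matched anterior, central and posterior levels, then trace each curved retina from its ventral edge to get the full length L. My boundary is L/2.

Each channel needs its own lesion limits, a and b, because rods and UV cones may lean opposite ways. For graded rod loss, I will require at least a 50% signal drop relative to corresponding control positions.

The ventral length is max(0, min(b, L/2) − a), and the dorsal length is max(0, b − max(a, L/2)). I will convert these to percentages of L/2 and pair them by fish. Finally, I should overlay the nerve for reference and check whether shifting the midpoint by my tracing error changes the answer.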